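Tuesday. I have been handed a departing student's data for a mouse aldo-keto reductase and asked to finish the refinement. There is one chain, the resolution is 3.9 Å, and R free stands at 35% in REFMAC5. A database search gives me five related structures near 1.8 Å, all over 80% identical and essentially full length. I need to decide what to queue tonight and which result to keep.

My instinct is to add riding hydrogens, since they come without parameters. But with data this coarse they are likely to cost me half a point of R free, so MAKE HYDROGEN NO goes in every script. That may depend on the version, so I will duplicate one job with them on. I will also resist fixing a small X-ray weight, because automatic weighting usually wins.

I want to pull the model towards its relatives and then let it go. That means 40 cycles with ProSMART restraints (EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02, EXTERNAL DMAX 4.2), followed by 20 with jelly-body at sigma 0.01 in their place.

After ranking references by global plus local r.m.s.d., I will try the nearest one, two and three, the furthest likewise, and all five. I will keep the lowest Q = R free + c × (best MolProbity percentile − that run's percentile), where c is the R free range over the percentile range, or zero if percentiles tie. The winner's R free will be slightly flattering.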